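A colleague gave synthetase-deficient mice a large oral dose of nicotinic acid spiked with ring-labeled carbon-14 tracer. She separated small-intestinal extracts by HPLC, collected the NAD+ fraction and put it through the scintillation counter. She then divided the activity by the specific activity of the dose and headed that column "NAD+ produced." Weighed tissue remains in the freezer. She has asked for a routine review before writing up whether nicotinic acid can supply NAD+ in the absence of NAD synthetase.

Measure the chemical amount of NAD+ and compare it with that in vehicle-treated mice of the same genotype before drawing any conclusion. A calibrated UV peak or an enzymatic cycling assay will serve.

Scintillation counting detects only molecules that kept the radioactive ring. Once the dose has become nicotinic acid riboside, BST1 can substitute nonradioactive nicotinamide from the tissue for that ring. The nicotinamide riboside formed goes on to NAD+ without synthetase. Counts at background are thus compatible with substantial synthesis.

Rename the existing column "ring-derived NAD+" and express it per gram. Subtract it from each animal's total to obtain nonradioactive NAD+. Report dosed minus vehicle means for all three quantities, with confidence intervals. The change in the total establishes whether the pool expanded, while the radioactive share helps to explain how.

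If the extra NAD+ is nonradioactive, check for radioactive nicotinic acid riboside and increased nonradioactive nicotinamide riboside. Together they favor exchange, whereas the NAD+ rise alone could reflect lower consumption. Count the nicotinamide fraction too, since exchange could insert label from that source. Confine the conclusion to this tissue and dose.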